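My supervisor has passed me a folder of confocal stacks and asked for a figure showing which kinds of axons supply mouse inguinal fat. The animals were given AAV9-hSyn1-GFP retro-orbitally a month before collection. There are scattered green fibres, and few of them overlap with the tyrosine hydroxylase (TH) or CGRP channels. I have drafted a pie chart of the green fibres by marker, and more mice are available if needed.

A quick chart would wrongly claim that most axons here lack both markers. Systemic AAV9-hSyn1 can bypass TH and CGRP fibres even though most local nerves express synapsin, and anti-GFP would not bring them back. Other labs' results vary, so I will check by reversing the denominator and asking what fraction of each stained class is green. If it is low, I will repeat with AAV9-EF1α, giving 1e12 vector genomes and waiting four weeks. That should label both classes with less background than CAG, and my counterstains will identify them.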